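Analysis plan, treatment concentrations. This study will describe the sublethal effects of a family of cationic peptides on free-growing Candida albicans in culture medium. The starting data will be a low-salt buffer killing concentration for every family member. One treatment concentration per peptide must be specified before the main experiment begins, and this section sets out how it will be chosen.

No common buffer-to-medium factor will be applied. In dilute RPMI cultures, one cecropin D derivative inhibits growth at its buffer killing concentration, while its analogue requires roughly 30-fold its own. How widely this holds is unknown, so every peptide will be titrated at our final density and exposure time in our medium. Twofold series will extend below and above each buffer value, alongside untreated controls. We will locate 90% inhibition by XTT and assess lower doses with Sytox Orange. For each peptide, we will select a concentration giving partial inhibition with mostly intact membranes.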